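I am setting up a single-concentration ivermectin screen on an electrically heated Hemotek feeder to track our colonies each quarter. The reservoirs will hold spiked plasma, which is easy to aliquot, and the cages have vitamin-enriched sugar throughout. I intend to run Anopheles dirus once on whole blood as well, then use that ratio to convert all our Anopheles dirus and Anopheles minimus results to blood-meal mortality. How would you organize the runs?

Load every reservoir with fresh whole blood and drop the conversion. Plasma understates ivermectin killing in An. dirus and overstates it in An. minimus, so your ratio would push the An. minimus results even further from the truth.

Give each new cohort 5% multivitamin syrup in 5% sucrose for just 48 hours after emergence, followed by plain 10% sucrose. Prolonged vitamins make An. dirus look more tolerant, whereas two days seems to support control survival with little distortion. That benefit is uncertain, so check it against unsupplemented siblings in your first run.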